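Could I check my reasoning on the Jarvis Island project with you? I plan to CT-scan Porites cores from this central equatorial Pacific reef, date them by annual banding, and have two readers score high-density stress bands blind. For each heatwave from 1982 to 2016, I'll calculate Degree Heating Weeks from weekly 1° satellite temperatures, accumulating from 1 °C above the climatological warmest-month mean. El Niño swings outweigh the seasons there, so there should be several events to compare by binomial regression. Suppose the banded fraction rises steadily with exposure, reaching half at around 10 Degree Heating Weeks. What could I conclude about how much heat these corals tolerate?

Degree Heating Weeks add up, over twelve weeks, the excess above the warmest-month mean whenever that excess reaches 1 °C. The idea is that corals are adjusted to their usual summer, so anything a degree beyond it is unusual. That works where the seasons set the upper end of normal temperatures.

At Jarvis, though, El Niño sets it. The seasonal cycle is only around a degree, and the climatology averages cool La Niña years with warm ones, so the warmest-month mean sits well below temperatures that a long-lived Porites meets every few years. If the corals are adjusted to those recurring warm spells, your index counts some familiar water as stress.

Would that be enough to matter? Suppose their effective baseline is just half a degree higher. Over twelve warm weeks, that removes about 6 Degree Heating Weeks, and more if some weeks drop below the cutoff. Against a midpoint of 10, that's a large shift. The big events should still rank above the small ones, so the rising relationship would probably survive, but its position on the axis depends heavily on the baseline. Blind scoring and a good regression fit can't fix that.

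So you could conclude that stress banding increases with heat exposure, and that half of the sampled colonies band at about 10 conventional Degree Heating Weeks at Jarvis. That's a useful local calibration, remembering that bands record stress in colonies that survived. You couldn't treat 10 as a transferable tolerance limit, or call these corals unusually tough because it exceeds the usual bleaching alerts of 4 and 8.

I'd recalculate exposure with a threshold that includes year-to-year variability, such as a high percentile of all weekly temperatures, and treat any comparison reefs identically. If Jarvis still needs more heat to produce the same banding, you'd have a case for greater tolerance.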